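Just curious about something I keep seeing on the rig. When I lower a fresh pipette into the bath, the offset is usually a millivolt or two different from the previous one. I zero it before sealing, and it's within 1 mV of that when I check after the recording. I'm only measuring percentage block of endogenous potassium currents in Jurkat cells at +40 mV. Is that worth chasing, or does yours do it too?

That's normal, and it isn't worth chasing. A millivolt or two between pipettes comes from small differences at the tip and at the silver/silver chloride wire each time you remount, and zeroing before sealing takes care of it.

What matters is drift during the recording, and staying within 1 mV is good. At +40 mV with ordinary solutions, you have roughly 120 mV of driving force on potassium, so 1 mV changes the current by less than 1%. The main voltage-gated current in Jurkat cells, Kv1.3, is also essentially fully activated there, so the effect on percentage block is negligible.

If you ever start seeing jumps of 10 mV or drift of several millivolts per recording, rechloride the wire and check the bath reference. Until then, carry on as you are.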